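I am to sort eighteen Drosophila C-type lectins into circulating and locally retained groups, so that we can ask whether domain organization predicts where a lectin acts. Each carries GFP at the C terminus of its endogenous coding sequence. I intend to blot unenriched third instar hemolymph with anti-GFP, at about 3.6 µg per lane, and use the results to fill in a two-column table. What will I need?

The retained column worries me, because I would be filling it with blank lanes. This kind of blot misses around half or more of tagged proteins known to circulate. That figure is approximate, but the column could easily fill with circulating lectins, and our domain comparison would then partly describe what the blot can see. RNA levels won't settle it, since transcript abundance can fail to predict which proteins give bands.

Above all, I need my own miss rate, which one positive control cannot give me.

1. I will obtain several lines in which known circulating proteins carry the same C-terminal GFP knock-in.
2. I will run their hemolymph beside that of an untagged line, at 3.6 µg and at several times that amount. I don't know that the heavier load will recover anything.
3. I will check that I can tell bands of the expected size from background, then count the misses at each load.
4. I will compare the fraction of lectins detected with the fraction of known proteins detected at the same load. If both are similarly low, assay misses could account for the blanks, without showing that any particular blank lectin circulates.
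5. If known proteins are still absent at the heavier load, I will try GFP immunoprecipitation on those samples. Its value here is unproven, so I will judge it by whether those controls come back.
6. For a crucial lectin that stays blank, I can overexpress the fusion from a UAS transgene and blot again. That can reveal a protein undetectable in its knock-in, although the precedent is just one protein. It costs another line and would not establish circulation at native levels.

If nearly all the known proteins show at one load, I will use it and count blanks as some evidence against circulation. If many stay missing, the table gets a third column, headed "unresolved", and blank lectins stay out of the domain comparison until another assay places them.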